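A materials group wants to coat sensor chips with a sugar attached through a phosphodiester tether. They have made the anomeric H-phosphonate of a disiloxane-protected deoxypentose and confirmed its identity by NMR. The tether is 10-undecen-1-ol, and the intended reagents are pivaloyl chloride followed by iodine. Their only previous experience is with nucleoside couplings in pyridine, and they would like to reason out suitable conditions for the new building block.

An activated phosphorus group on a reactive anomeric carbon is a good leaving group. The intermediate therefore has two possible fates. Attack by alcohol at phosphorus builds the tether, while substitution at carbon removes phosphorus from the sugar.

Neat pyridine is about 12 M and vastly outnumbers the alcohol, so substitution can make an N-glycosyl pyridinium salt a major product. A base is still needed, which points to one that accepts protons but reaches carbon poorly. The methyl groups flanking the nitrogen of 2,6-lutidine provide this property. Iodine activates phosphorus again, so the same argument applies to oxidation. Finally, pyridine also catalyses coupling as a nucleophile, so giving it up stretches minutes into about a day.

These considerations lead to the following procedure for 0.1 mmol.

1. Remove water from the salt by toluene co-evaporation and a night under vacuum.
2. Stir it for ten minutes with 4–5 equivalents of undecenol in 1–2.4 mL of dry lutidine.
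3. At room temperature, add 4.5 equivalents of pivaloyl chloride drop by drop.
4. Monitor by ³¹P NMR for roughly 22 hours, ending at completion to limit disiloxane opening.
5. Chill to 0 °C and treat for one hour with 1.5 equivalents of iodine in 1 mL of 50:1 lutidine/water.
6. Add thiosulfate in triethylammonium bicarbonate buffer, then extract into chloroform.
7. Elute from silica with 0–10% methanol in chloroform plus 1% triethylamine, and wash the product with the buffer.

A yield near 40% is a sensible expectation. However, the experimental support is limited to one protected sugar, and the advantage over pyridine is unquantified. The group should therefore check a small batch for a phosphorus signal near −2 ppm in CDCl₃ and a 6–7.5 Hz coupling between phosphorus and the anomeric proton, which shows that the vulnerable linkage survived.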